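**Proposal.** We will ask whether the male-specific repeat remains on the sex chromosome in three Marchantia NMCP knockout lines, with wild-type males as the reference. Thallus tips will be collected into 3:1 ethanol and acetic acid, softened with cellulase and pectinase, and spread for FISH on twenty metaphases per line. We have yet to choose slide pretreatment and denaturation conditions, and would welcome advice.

**Review.** Comparing probe binding across fixed samples of different architecture raises the question of unequal access, since sites locked inside a crosslinked mesh can be scored as missing. That is probably why sorted nuclei from this mutant can lose the repeat's signal after formaldehyde fixation that suits wild type, and why such work should begin at 0.1%.

That problem requires a crosslinker, however, and these tips will meet none. Ethanol and acetic acid fix by dehydration and precipitation. Nor does the question require three-dimensional nuclei, so there is no reason to introduce formaldehyde to preserve them.

No fixation series or special handling of the mutants is called for. Use your ordinary conditions for spreads on all four lines: treat with RNase, dehydrate through ethanol, denature and hybridise. Then counterstain with DAPI and record which chromosome carries the signal.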